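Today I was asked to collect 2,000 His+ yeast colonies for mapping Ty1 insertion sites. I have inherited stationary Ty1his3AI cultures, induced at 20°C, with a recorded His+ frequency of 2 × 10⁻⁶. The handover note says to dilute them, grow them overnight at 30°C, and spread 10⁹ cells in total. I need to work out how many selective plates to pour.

I expect that recipe to leave me short. Growth at 30°C suppresses new events, but the existing His+ fraction falls with each doubling. Stationary harvests can also lower apparent rates roughly sixfold. I would rather start fresh 20°C cultures, take them through equal doublings to mid-exponential phase, and plate directly.

If I must regrow, I will pour enough plates for one, three and ten times the suggested cell number. The loss in our strain is unknown, so I will measure frequencies before and after regrowth to size later batches.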